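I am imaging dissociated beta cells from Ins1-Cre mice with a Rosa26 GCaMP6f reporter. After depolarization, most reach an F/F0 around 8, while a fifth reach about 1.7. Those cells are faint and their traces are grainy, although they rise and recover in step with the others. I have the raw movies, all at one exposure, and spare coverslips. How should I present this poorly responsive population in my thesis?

Calling these cells poorly responsive could turn a labeling difference into a claim about beta cell function. Faint, noisy cells with normal timing suggest low indicator expression, which Rosa26 does not rule out. F/F0 cancels expression only when resting GCaMP greatly outshines the cell's autofluorescence. If GCaMP supplies a tenth of the baseline, a true eightfold rise reads as 1 + 7 × 0.1 = 1.7.

Start by plotting each peak ratio against baseline fluorescence after subtracting cell-free background. Compare time to peak, half-width, noise and bleaching. Then stain the spare coverslips for GFP and insulin, and image reporter-negative cells to estimate autofluorescence.

If small ratios track dimness and kinetics match, present "high basal GCaMP" and "low basal GCaMP" groups, each with its own counts, amplitudes and kinetics. Do not pool their amplitudes or claim reduced calcium entry.

The precedent is patchy TH-Cre labeling of chromaffin cells, where evidence is limited and the role of autofluorescence is untested. Check your own driver across several mice.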